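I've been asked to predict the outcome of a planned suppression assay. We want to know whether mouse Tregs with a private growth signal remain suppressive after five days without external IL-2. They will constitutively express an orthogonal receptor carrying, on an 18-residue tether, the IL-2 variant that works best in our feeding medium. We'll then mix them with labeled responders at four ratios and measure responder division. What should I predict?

My first thought is strong suppression, but that borrows a ligand's reputation as a supplement for a job in which it never leaves the receptor. High local concentration makes an encounter likely. It cannot tell me whether the receptor will still be there to signal tomorrow. A firm binder might set off receptor clearance almost as soon as the protein is made, though I have no direct evidence for that mechanism.

Our feeding variant is just such a candidate. These Tregs could reach the assay after what amounts to five days of starvation, and suppress little better than unsupported controls. We would conclude that a private signal cannot preserve suppression without ever having supplied much of one.

My provisional prediction is therefore poor rescue. In this receptor system the better supplement can be the worse fusion, while an attenuated variant sustains STAT5 signaling and survival. That is known for only one pair, so I can't just name a replacement.

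Before we prepare responders, I'll propose a grid of strong through weak ligands against CD25-derived and glycine-serine tethers of 15–26 residues. Fed and starved cells will set the limits for phospho-STAT5, read 15–18 hours after transduction and again around day three. Only combinations whose reporter-positive share climbs from day one to day five of withdrawal, with Bcl-2 and dye dilution in agreement, should enter the suppression assay.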